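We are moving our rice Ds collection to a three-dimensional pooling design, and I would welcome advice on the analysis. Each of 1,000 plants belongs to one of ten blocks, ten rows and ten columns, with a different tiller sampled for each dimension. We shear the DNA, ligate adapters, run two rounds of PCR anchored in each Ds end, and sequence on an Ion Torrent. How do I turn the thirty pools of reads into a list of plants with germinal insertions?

Base your calls on a site recurring across the three tillers. Your libraries still depend on many cycles of anchored PCR, so each flank will have its own yield, and some real junctions may vanish. Insisting on both Ds ends, or on a typical read count, would lose those insertions. A given junction should perform similarly in all three of its pools, which makes recurrence the useful test.

First confirm that reads contain Ds bases beyond the primer. Bring the two orientations to one coordinate, allowing for the eight-base duplication, and total them even when one contributes nothing. Rescale each count by the mean pool total over that pool's total. Estimate background from unrelated pools and put the threshold just above it.

Accept sites found in one block, one row and one column, tolerating unequal counts. Sites confined to one dimension are probably somatic. Follow up those seen in two by direct PCR.

The size of the end bias may differ with your chemistry, so tabulate it among accepted sites. Finally, check seedlings from a sample of calls that includes weak and single-junction ones.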